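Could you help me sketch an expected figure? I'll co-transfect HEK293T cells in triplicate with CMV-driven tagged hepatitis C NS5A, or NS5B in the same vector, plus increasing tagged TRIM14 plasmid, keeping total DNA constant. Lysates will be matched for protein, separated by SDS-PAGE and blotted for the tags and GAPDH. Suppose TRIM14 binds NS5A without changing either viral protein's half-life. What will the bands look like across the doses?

Draw the TRIM14 band getting stronger with dose, while NS5A, NS5B and GAPDH stay essentially level. Use two panels, one for each viral protein, with doses increasing from left to right.

| Band | Approximate size before tagging | No TRIM14 | Low | Medium | High |
|---|---|---|---|---|---|
| NS5A (panel A) | 56–58 kDa | ++ | ++ | ++ | ++ |
| NS5B (panel B) | 65–68 kDa | ++ | ++ | ++ | ++ |
| TRIM14 (both) | 50 kDa | Absent | + | ++ | +++ |
| GAPDH (both) | 36 kDa | ++ | ++ | ++ | ++ |

Band intensity reflects how quickly a protein is made and removed. Each well gets the same amount of viral plasmid, and you have stipulated unchanged half-lives, so binding alone gives no reason for either protein's level to move. SDS and heating separate the complex, so NS5A will also run at its usual position. Expressed alone, it should be mostly the basally phosphorylated 56 kDa form.

Could the rising TRIM14 dose reduce synthesis by competing for expression machinery? That would require it to take a substantial share of the cells' capacity, which is mainly a concern at heavy plasmid loads. With ordinary doses and the matching empty vector making up the DNA total, transfection conditions and promoter load stay similar, so I would expect a modest drift at most. NS5B also uses the same vector, so any such drift should appear in both panels and would not resemble selective loss of NS5A.

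Under the blots, plot each viral protein relative to GAPDH, normalised to its zero-TRIM14 condition, and show the three replicates. Both lines should sit near 1. The figure would look the same if the proteins never interacted, so showing the binding itself would take a co-immunoprecipitation panel.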